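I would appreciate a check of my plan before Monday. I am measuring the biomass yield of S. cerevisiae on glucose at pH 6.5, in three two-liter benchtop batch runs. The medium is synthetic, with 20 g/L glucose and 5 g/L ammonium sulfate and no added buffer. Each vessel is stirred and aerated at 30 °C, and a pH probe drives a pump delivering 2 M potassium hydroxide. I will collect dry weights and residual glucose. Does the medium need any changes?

A hasty review would see unbuffered ammonium medium, predict an acid crash and have you reformulate it. That would change the nitrogen supply behind your yield measurement for no benefit.

The concern is real in flasks or plates that cannot be titrated. There, ammonium assimilation pulls pH down to around 3.5, replacing it all with urea can slow growth, and substantial buffer near neutrality causes a long lag. In those vessels, 2.5 g/L each of ammonium sulfate and urea with very dilute citrate-phosphate is a useful answer.

Your probe, however, drives a base pump. Acid is neutralized as it appears, so the drift does not develop. Keep your medium and proceed normally.

1. Calibrate each probe with pH 4 and pH 7 standards. After sterilization, check it against a sample read on a separate meter.

2. Prime the base lines, bring the medium to 30 °C and set the controller to 6.5. Use a modest pump rate and good mixing, since lightly buffered liquid overshoots easily.

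3. Inoculate the vessels to the same density from comparable precultures. Take starting samples for dry weight and glucose, and record the volume.

4. Log pH, dissolved oxygen and base delivery throughout. Confirm pH offline midway and at the end. Steady base consumption during growth is expected.

5. Harvest at the same stage in every run, such as glucose exhaustion, because later growth on ethanol adds biomass. Wash measured volumes of cells and dry them to constant weight.

6. Calculate yield as grams of dry biomass formed divided by grams of glucose consumed. Convert concentrations to masses using the actual volumes, allowing for added base and withdrawn samples. Report the mean and spread of the three runs.

If a pH trace leaves the setpoint, inspect the probe, tubing and base reservoir. With the controller working, your ordinary ammonium medium is the right choice.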